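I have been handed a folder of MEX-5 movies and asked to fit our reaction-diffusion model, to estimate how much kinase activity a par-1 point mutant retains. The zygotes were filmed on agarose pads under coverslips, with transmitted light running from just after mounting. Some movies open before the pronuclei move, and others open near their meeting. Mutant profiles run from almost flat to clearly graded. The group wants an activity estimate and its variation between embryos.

My model will translate every difference in slope into kinase activity, so I need to know what else could alter the slope. The embryos in the earliest movies were establishing polarity under a coverslip. That can make a weak mutant variable even when wild type looks fine, so normalizing to wild type will not help.

I will hide the fluorescence and stage the opening frames of every genotype. I will keep embryos already at maternal pronuclear migration or beyond when mounted. Two stationary pronuclei fail, as does any uncertain timing. Trimming an early movie cannot undo the squeeze. If too few remain, I need fresh dissections of embryos that polarized in the mother.

Then I can fit midplane profiles at nuclear envelope breakdown, with untagged background subtracted and length normalized. If the youngest retained mutants still look shifted or noisy, I will tighten the cutoff for everyone and confirm on new embryos.

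The evidence is only an observation on one allele, with no known size or direction, so I cannot apply a correction factor. I can compare the mean and spread of my rejected and retained embryos at that same landmark.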